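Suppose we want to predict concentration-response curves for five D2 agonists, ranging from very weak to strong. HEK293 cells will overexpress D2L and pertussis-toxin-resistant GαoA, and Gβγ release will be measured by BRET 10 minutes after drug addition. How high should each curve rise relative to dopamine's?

Let occupancy be p = A/(A + KA), for concentration A and dissociation constant KA. Efficacy τ produces stimulus τp, and a saturable readout returns Em·τp/(1 + τp). At full occupancy, this becomes Em·τ/(1 + τ). Efficient coupling enlarges every τ, pushing all plateaus towards the ceiling Em. That is the likeliest reason very weak agonists can equal dopamine here.

Outcomes vary by laboratory, so titrate the weak agonist aripiprazole beside dopamine to 10 µM. If it falls clearly short, interpret submaximal plateaus normally. If it matches, predict five near-full curves and rank efficacy by arrestin recruitment.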